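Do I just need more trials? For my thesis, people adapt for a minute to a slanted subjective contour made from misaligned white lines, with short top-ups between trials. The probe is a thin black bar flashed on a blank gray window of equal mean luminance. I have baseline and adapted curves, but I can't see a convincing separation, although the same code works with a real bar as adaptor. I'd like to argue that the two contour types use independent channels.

Change the probe display before adding trials. Your real-bar condition preserves the background, while your subjective-contour condition removes a whole field of lines. Aftereffects depend partly on that irrelevant context, so your null doesn't demonstrate independence.

Take your adaptor code and set the misalignment to zero. Move the now continuous white lines halfway between the old line positions, leave their other properties and the window alone, and overlay your black bar.

Run that alongside three controls of equal mean luminance. One has the lines stopping short, leaving roughly 0.5° clear for a 0.1° bar, with ends jittered up to 0.3°. Another has randomly displaced orthogonal segments with the same total length as those shortened lines. The last is your blank window.

Counterbalance the blocks, and measure each curve's midpoint shift from its own background's baseline. Then directly test, within observers, whether the two similar backgrounds beat the two dissimilar ones. Check for flattened slopes too.

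Any recovered transfer will probably be well short of your real-bar effect. Few observers underpin this advice, so pilot it.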